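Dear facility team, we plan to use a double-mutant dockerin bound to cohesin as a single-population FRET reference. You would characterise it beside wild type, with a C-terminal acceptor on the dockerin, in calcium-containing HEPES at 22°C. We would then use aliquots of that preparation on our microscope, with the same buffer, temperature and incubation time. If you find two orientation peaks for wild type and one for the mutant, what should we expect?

When a mutant loses a peak, we normally ask whether the molecule measured is the one that will be used, because an attached reporter can itself change which contacts form. A terminal dye on a dockerin can disfavour one orientation, so that a modest mutation appears to abolish it. Someone who then works without dye may find that orientation back in the majority.

That surprise requires a change of construct or conditions between validation and use. Your aliquots keep the same dyes, buffer, temperature and incubation, so whatever the dye contributes here, it will also contribute on your bench.

Expect one peak, at the same FRET efficiency once you apply your instrument's usual corrections. Use our fractions directly, and record them as belonging to the labelled complex. There is no need to book a dye-free measurement.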